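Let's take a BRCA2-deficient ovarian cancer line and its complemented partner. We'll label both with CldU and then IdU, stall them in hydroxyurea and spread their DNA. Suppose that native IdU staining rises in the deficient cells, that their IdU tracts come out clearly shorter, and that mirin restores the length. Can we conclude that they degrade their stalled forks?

Yes, we can. There is a case where ordinary spreads can mislead you, and that is when nascent single-stranded DNA rises while tracts keep their length, as in RAD52-inhibited MRC5SV40 fibroblasts under hydroxyurea. There you would compare direct spreading with mock and S1 nuclease digests before saying "protected".

But look at our tracts. They are already short, and inhibiting MRE11 rescues them. The ordinary assay has detected the loss, so we don't need a digest to reveal it. Keep the standard spreads and report MRE11-dependent fork degradation.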